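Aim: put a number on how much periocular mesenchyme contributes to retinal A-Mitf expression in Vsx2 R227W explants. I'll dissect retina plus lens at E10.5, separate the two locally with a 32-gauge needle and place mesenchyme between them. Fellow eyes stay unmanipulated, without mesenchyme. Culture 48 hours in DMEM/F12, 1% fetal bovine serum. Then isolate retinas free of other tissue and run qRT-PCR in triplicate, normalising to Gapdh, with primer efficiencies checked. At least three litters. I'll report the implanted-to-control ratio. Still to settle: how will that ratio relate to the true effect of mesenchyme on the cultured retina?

Let's list what the implanted eye gets besides mesenchyme: a needle wound, more access to medium and a local gap from the lens. None of these cancels against an untouched fellow eye, so we need their size.

Could injury or medium raise A-Mitf? Both explants have already been cut out, stripped and bathed in the same low-serum medium. To mimic even a twofold effect, one small extra wound would have to double expression across the retina, or raise it far more locally, two days later. That seems unlikely.

Could the gap remove lens FGF, which normally helps repress Mitf? The separation is only local, and that repression works largely through Vsx2, already impaired here. We would expect little further derepression.

Could adhering mesenchyme contribute its own A-Mitf? The isoform is broadly expressed, but we are isolating clean retina, and trace contamination would need much higher expression than the mutant retina's to matter.

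We should therefore expect the ratio to approximate the true effect of implanted mesenchyme, averaged over the cultured retina, with at most a small upward bias likely. A needle-only sham would be worthwhile if the increase is marginal, roughly a few tens of percent.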